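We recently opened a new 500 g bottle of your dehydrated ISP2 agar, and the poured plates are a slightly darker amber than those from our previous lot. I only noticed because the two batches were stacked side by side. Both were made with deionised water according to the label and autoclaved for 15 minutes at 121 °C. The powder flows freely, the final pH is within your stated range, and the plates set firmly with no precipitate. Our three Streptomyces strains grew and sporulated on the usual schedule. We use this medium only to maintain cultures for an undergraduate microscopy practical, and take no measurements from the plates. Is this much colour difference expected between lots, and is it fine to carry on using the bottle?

Yes, a slightly darker amber is normal variation between lots, and it is fine to carry on using the bottle.

ISP2 gets most of its colour from yeast extract and malt extract, both natural ingredients whose shade varies from batch to batch. The sugars also brown a little with the amino acids during autoclaving, so a fuller load or slower cooling can deepen the colour even on the same programme. Plates poured slightly thicker will look darker too, especially in a stack.

You have already made the checks that matter. Free-flowing powder suggests it has stayed dry, the correct pH and firm gel argue against overheating, and normal growth and sporulation of all three strains show that the medium is doing its job. There is no need for further testing or any change to your preparation, and you can use the plates you have poured.

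Note the lot number, opening date and darker shade in your media records so that the next person does not wonder about it. Since 500 g can last a long time in a teaching lab, keep the bottle tightly capped in a dry place at the temperature on the label, away from autoclave steam, as the powder readily absorbs moisture.

It would only be worth contacting us if the powder cakes, or if a later batch turns distinctly brown and also has a low pH, a soft gel or poor growth. In that case, send the lot number and a photograph.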